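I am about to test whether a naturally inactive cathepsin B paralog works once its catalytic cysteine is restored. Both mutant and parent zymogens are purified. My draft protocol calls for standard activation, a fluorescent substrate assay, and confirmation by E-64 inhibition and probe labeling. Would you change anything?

Let the matched parent decide the result. A revived paralog can resist E-64, escape labeling and quickly digest itself, so your protocol could miss it. How commonly this happens is unknown.

Sample pepsin-bead activation from the first minute, stop with 10 µM pepstatin A, clear the beads and measure immediately. Accept rescue when cleavage repeatedly increases with processing and enzyme concentration while the parent and a pepsin-only mock show none. Check by gel that mature parent remains, and confirm with protein digestion under pepstatin. Poor inhibition or labeling does not reverse that verdict.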